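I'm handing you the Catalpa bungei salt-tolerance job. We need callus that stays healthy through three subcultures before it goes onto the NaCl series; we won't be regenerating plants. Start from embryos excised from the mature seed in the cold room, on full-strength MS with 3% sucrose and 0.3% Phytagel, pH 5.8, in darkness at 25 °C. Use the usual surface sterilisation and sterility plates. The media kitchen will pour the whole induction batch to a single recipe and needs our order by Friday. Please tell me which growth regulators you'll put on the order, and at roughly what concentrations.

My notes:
I get one recipe, and it will be judged by how the callus looks after three transfers, probably three or four months from now. My reflex would be 2,4-D at about 2 mg/L with a little cytokinin, since that gets callus from most embryos. But a good induction count at week four is not what we need.

Does skipping regeneration make that choice safe? It removes any worry about losing shoot-forming ability, though the cells still have to keep dividing. Could stored seed be too dormant to respond? Catalpa has little dormancy, and excision removes the coat, so I see no reason for gibberellin. Full-strength MS is fairly salty, but embryos generally tolerate it, and every NaCl treatment will share that background.

What bothers me is slow deterioration. Catalpa is a woody plant rich in phenolics and iridoids, and every subculture wounds it again. Darkness will restrain browning without abolishing it. Because 2,4-D is persistent and potent, it could give a fast flush of soft, watery callus that then browns and stalls over successive passages. That would either leave us without material or put tissue that is already dying onto salt, where browning and lost growth are the very things we would score. NAA is more readily inactivated by the tissue, and pairing it with BA should support continued division in firmer callus.

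The cost is that embryos on BA and NAA may partly germinate or produce some shoots and roots. I can trim those away at the first transfer, whereas I cannot rescue a batch that declines in month three. Keeping a moderate amount of auxin should limit the shoots anyway.

I'll order 6-benzylaminopurine at 2 mg/L and NAA at 0.5 mg/L, with no 2,4-D, and subculture onto the same recipe about every three weeks, taking only pale, growing tissue. I'm fairly comfortable with the pair, and less sure of the concentrations, which could be off twofold.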